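The job of a drug-stabilised repressor in fruit flies is to keep a gene knockdown waiting until the animal is grown. At 25 °C it only partly succeeds. Damage accumulates through development, so when you start the clock on your supposedly healthy adults, they may already be impaired. Any incomplete restraint lets an experiment begin before you think it has.

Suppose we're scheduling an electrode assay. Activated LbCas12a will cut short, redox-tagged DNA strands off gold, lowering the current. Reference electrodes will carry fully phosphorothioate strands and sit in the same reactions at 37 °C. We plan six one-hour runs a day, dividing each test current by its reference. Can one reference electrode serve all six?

Reuse assumes that nothing happens to a protected component, yet a small leak grows with exposure. The backbone is our repressor, and the morning's runs are the fly's development. By afternoon, the reference may have lost strands. Dividing by its reduced current would make test electrodes look less digested, and we'd underestimate the target.

In solution, activated LbCas12a can cleave strands fully modified with phosphorothioate or 2′-O-methyl. Locked nucleic acid (LNA) stops it, provided no position is left as DNA. Findings are inconsistent between groups, and on gold this remains a suspicion. So before fixing the schedule, expose phosphorothioate and all-LNA electrodes to 50 nM enzyme and guide, with and without 20 nM target, for over six hours. Reuse a reference only if its current stays steady both with and without target, while a DNA electrode's current falls with target.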